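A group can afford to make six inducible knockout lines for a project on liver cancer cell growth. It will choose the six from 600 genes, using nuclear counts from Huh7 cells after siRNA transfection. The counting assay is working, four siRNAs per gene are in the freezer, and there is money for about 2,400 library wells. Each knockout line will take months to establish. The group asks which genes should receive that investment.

An siRNA's measured effect contains a bias peculiar to its sequence, which returns in every repeat and usually outweighs well noise. Choosing the six genes depends on separating that bias from the gene's effect.

Write one well's score as g + b + e, where g is the gene effect, b is sequence bias with variance B, and e is noise with variance E. Averaging r repeats leaves error variance B + E/r. Replication never reduces B.

Averaging four independent sequences in separate wells gives B/4 + E/(4r), at a cost of 4r wells. Now mix them at a quarter dose each. If biases scale roughly with dose and knockdown is preserved, the variance is about B/4 + E/r, using only r wells. The pool obtains the same reduction in bias. The extra wells bought only a reduction in noise, which matters little when bias dominates. The procedure follows from this.

1. Pool each gene's siRNAs at 5 nM apiece, 20 nM altogether.
2. Run two independent replicates, using 1,200 wells, and check their agreement.
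3. Compute y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation) over each plate's library wells, assuming most genes are nearly neutral.
4. Rank genes by their mean z, most negative first.
5. Test new sequences individually against the top few dozen, comparing them with nontargeting controls. Commit knockouts to genes that several new sequences support. This step matters most for the investment, since both pool replicates share the same residual bias.

The dose assumption is plausible but unproven, and laboratories have had mixed results with pools. Check it by running a subset in both formats, equally replicated. Correlate each with averaged siRNAs from another vendor, expecting low values, and bootstrap over genes. Stay with pools unless the difference clearly favors singles.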